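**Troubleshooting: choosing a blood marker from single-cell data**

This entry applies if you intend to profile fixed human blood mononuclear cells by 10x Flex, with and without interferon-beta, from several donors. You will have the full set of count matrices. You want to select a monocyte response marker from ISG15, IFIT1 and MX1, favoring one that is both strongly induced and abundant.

Flex counts come from probe pairs that bind a transcript and are ligated. Most genes have about three such probes, which the default matrix adds together. In pancreatic organoid cultures and co-cultures assayed with the human v1.1.0 set, one probe can contribute almost everything. It is not established that blood behaves likewise, so look before trusting a sorted list of gene totals.

**Diagnosis**

1. For each well-detected candidate, extract its probes from the raw probe-by-barcode matrix.
2. Pool counts by cell type and sample. Include a population expected to lack the gene, if one exists.
3. Compare the probe totals.
4. Divide by each pool's library size, then calculate stimulated-to-unstimulated fold changes for every probe.

**Interpretation**

- If the fold changes match, retain the sums, even when totals are very uneven.
- If they conflict beyond replicate variation, measure induction by another assay, such as RT-qPCR.
- Do the same if weak probes have too few counts to judge, or negative cells are clearly above ambient background.

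Uneven totals do not identify a cause. Probe efficiency is the leading, untested explanation, but isoform coverage or binding to related transcripts could also be responsible.

**Optional reanalysis**

Filtering is usable, although it has no demonstrated accuracy advantage. Find each probe's mean raw count across all cells, counting zeros. Remove probes under 20% of the highest mean for their gene, average the survivors per gene and cell, and normalize. Roughly 30% drop out in the organoid setting, some possibly through counting noise. If runs retain different probes, try a common list first. Rerun the comparison with sums, and examine the probes behind any changed conclusion. Matching answers do not vouch for a dominant probe, because both depend on it. Give integer-count models the sums.

**Action**

Neither even totals nor filtering ensures equal detection across genes. Shortlist candidates by their checked fold changes, then choose the most abundant using calibrated digital PCR on purified monocytes.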